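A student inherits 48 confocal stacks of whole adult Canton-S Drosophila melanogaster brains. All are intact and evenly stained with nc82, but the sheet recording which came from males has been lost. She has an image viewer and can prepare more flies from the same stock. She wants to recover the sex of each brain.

**Where should she look first?** She should inspect the protocerebral ring around the mushroom body peduncle, the arch above the central complex and their lateral junction, followed by the pars intercerebralis region. All are visibly larger in males without registration.

**Why not rely on the DA1 glomerulus?** Glomerular sizes overlap between sexes. The protocerebral regions, together about 40% larger in males, barely overlap.

**How reliable will her calls be?** After studying matched slices of known sex, she should approach 100%. That expectation rests on one laboratory, so she should test herself blind on fresh brains.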